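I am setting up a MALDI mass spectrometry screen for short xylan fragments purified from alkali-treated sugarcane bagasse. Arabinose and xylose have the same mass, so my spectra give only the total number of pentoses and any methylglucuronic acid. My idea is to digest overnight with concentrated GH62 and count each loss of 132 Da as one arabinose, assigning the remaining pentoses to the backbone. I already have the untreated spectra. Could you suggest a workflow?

Add a parallel GH51 digest, or you may count side chains as backbone. However concentrated your GH62 is, it may leave arabinose attached when the next xylose bears arabinose or methylglucuronic acid. GH51 can take those residues off.

For each candidate, note linkages, caps and flanking substitutions, and predict GH62 losses only for isolated, uncapped arabinose. Acquire spectra of both digests beside the untreated sample, with an isolated-arabinose standard to prove activity.

Equal losses suggest isolated residues, while extra 132 Da losses with GH51 suggest crowded ones. No loss with either leaves absent or capped arabinose possible. Follow up with a GH3 xylosidase that removes xylose caps, bearing in mind that it could also be obstructed.

Mass cannot show that a product is linear, so check it chromatographically against linear standards, and locate branches by tandem mass spectrometry or NMR. Experience differs between labs and few enzymes have been examined, so validate the screen on known isolated and adjacent substitutions.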